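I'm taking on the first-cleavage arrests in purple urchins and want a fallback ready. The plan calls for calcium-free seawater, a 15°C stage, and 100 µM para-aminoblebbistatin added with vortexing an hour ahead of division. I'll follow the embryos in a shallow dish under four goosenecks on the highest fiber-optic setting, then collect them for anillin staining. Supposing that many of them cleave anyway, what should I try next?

Before changing the chemistry, I notice that I'd be judging the inhibitor only under the conditions I use to see it working. If those conditions wear away its activity, a good reagent looks bad, and every closely watched repeat seems to confirm the verdict.

The dose, mixing and timing here are already suitable. That leaves the goosenecks shining into a shallow dish. I could waste animals on new lots and higher concentrations while continuing to undo each arrest myself.

Calling this drug photostable doesn't make those lamps harmless. Just 5–7 minutes beneath them can bring on constriction and even complete cleavage without washout, probably through inactivation of the drug, perhaps helped by warming.

So the thing to try is darkness, and I may as well start there. I'll keep 100 µM, cover the culture with foil, and read the timing from solvent controls. Once they divide, I'll light one spare aliquot for seven minutes, checking that it stays as cool as the rest. Furrows confined to that aliquot would implicate the lighting. For anillin, I'll fix only the covered embryos, with the room dimmed.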